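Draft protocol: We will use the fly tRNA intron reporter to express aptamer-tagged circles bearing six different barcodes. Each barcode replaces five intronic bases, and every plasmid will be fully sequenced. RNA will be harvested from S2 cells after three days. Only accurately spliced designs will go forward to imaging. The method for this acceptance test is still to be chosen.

Comments: Cloning errors need no further attention, since the plasmids will be sequenced.

The test must, however, compare rings of equal intended length and different composition. Such molecules may stay partly folded under denaturing conditions, so they need not travel together. Here each barcode could alter mobility, and a rule demanding one band at the parental position could discard good designs.

A few substitutions can slow these circles on urea gels without changing the junction, and a single junction sequence can accompany two bands. Shape or modification is the probable reason, and how often it happens is unknown. Base acceptance on sequence:

1. Predict each barcoded circle with the cuts unchanged.
2. Reverse transcribe, amplify with divergent primers, and sequence the junctions, using several clones for any doublet.
3. Align the reads to the matching precursor, looking for exon bases gained or intron bases lost.
4. Accept designs with the expected junction wherever they migrate, and label none as miscleaved without sequence evidence.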